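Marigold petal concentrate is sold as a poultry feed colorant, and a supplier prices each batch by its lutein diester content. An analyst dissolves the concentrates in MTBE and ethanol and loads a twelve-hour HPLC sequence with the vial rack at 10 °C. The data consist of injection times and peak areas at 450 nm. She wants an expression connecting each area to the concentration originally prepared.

The needle samples the liquid, so area is A(t) = rC(t), where r is the response factor and C(t) is the concentration still dissolved after t hours. Ordinary calibration assumes that C(t) = C(0).

Suppose oxidation removes a fraction a per hour and precipitation removes a fraction p. For small losses,

A(t) ≈ A(0) − A(0)(a + p)t.

Regressing one vial's area on time therefore gives

100 × slope / intercept ≈ −100(a + p),

which is its drift in percent per hour.

Cooling reduces a, but it also lowers solubility and can make p dominant. For zeaxanthin dipalmitate at 10 °C, losses can approach half in six hours despite MTBE. Antioxidants do nothing to p.

Each term thus needs its own remedy. Address p by holding the rack at 20 °C, and address a by extracting with 0.1–0.2% butylated hydroxytoluene.

Crystallization is an inferred explanation, and lutein diesters need their own check. Inject the strongest solution hourly for twelve hours from loading, diluting and repeating if it declines. Once drift is negligible, C(0) = A/r.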